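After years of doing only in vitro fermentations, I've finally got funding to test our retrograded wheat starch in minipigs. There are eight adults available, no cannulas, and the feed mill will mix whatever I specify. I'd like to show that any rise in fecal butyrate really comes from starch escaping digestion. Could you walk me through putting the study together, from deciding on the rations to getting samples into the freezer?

I'd run a crossover with all eight pigs, comparing your retrograded starch with a fully digestible version of the same wheat starch. Randomize four to each order, with three-week periods and a two-week washout on the control ration.

Specify a complete, low-fiber base and swap only the starch, aiming for about 10% resistant starch in dry matter. Add 0.3% titanium dioxide as a marker, request mash to avoid pelleting heat, and assay resistant starch in both finished feeds. Feed individually, twice daily at maintenance, introducing the starch over five days.

Without cannulas, your evidence for escape will be indirect. Look for a smaller glucose response after a test meal and a later rise in breath hydrogen and methane. Measure fecal starch against the marker too, remembering that digestion and fermentation both remove it. For direct evidence, sample ileal digesta if the pigs are due for euthanasia. Carbon-13 labeled starch can trace carbon into butyrate, but is expensive.

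Collect freshly passed feces before each period and on its last three mornings. Mix, put on ice and freeze at minus 80 °C within 30 minutes, using preweighed, tightly capped tubes for 1 g SCFA aliquots and spares. Keep about 30 g for dry matter, starch and marker, so you can estimate daily butyrate excretion, since extra fecal bulk can mask a rise in concentration.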